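Many biological responses reach full size long before the machinery behind them reaches full speed. That machinery can then slow considerably without anyone noticing.

Bacteria, for example, sense their surroundings through kinases, enzymes that transfer phosphate. Researchers often assess mutant versions by a light-producing reporter farther along the pathway. A badly damaged kinase can retain enough activity to control the light normally, so an important amino acid gets dismissed.

Prostate cancer cells on a hormone blocker gather RNA and protein into granules when stressed. Knocking down the hormone's receptor delays this, but the customary heavy stress masks the delay, probably by making assistance superfluous. Both assays return a normal answer from an impaired system.

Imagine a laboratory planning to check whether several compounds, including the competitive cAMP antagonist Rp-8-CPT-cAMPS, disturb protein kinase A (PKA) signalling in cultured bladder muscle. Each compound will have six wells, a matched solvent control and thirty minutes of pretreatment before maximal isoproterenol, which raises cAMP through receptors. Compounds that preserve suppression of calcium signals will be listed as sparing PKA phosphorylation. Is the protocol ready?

The list would make a claim about an enzyme from a remote effect, measured where any surplus is greatest. Inhibition can use up that surplus before the effect changes. Calcium suppression here resembles the bacterial light, and maximal isoproterenol the heavy stress, so real inhibitors might be cleared as harmless.

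A safety margin in one readout says little about another. In blood vessel muscle, 1 mM of this antagonist erases phosphorylation triggered by the cAMP mimic 8-Br-cAMP and partly lowers that triggered by prostaglandin. Maximal calcium suppression persists, probably because one small pool of PKA suffices. Bladder cells may differ, so check first. Blot for PKA substrates after isoproterenol and after an equally effective dose of the mimic, with and without antagonist, and measure calcium across a full isoproterenol range. List a compound as sparing phosphorylation only when its own blot shows an undiminished rise over basal.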